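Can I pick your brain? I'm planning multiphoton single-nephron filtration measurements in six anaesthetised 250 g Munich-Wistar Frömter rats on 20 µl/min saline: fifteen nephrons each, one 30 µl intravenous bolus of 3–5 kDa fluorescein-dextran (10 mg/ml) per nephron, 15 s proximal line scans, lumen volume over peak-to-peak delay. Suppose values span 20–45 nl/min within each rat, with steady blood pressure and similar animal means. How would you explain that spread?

I'd read it as real differences between nephrons, widened by ordinary measurement scatter. Values of 20–45 nl/min are believable for these rats, since glomeruli differ in size, arteriolar tone and tubuloglomerular feedback.

Could the repeated boluses be shifting the readings, though? Fifteen add up to 450 µl, about 22 minutes' worth of your saline infusion, spread over the session. That's too little to double filtration, and your pressure is steady. Leftover dye? Dextran that small is freely filtered and keeps clearing, and a raised background doesn't appreciably move the time of a fresh peak. Both effects would also build gradually with injection order. As for timing, line scans sample every few milliseconds, against a delay of roughly 100 ms over 100–200 µm of tubule, so peak picking should add only modest scatter. The volume estimate adds some too, since a 5% diameter error becomes about 10% in flow.

So I'd keep the protocol, show the individual nephron values, and use the six animal means for your overall estimate.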